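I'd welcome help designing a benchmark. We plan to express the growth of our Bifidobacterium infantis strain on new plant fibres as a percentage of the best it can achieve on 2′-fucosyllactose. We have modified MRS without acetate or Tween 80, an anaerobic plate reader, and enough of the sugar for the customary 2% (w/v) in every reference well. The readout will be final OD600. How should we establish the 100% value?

The word "best" makes this a search for a maximum, and it is tempting to look for one at the most generous dose. Living systems often perform best partway up the range and deteriorate above it. Vessel networks grown on chips become usefully tumour-like with a moderate share of medium from tumour cultures, but a large share leaves them unable to carry fluid reliably, probably because they are overstimulated.

In your case the dose is the reference sugar, and its yield is your denominator. Overshoot, and every fibre will look better than it is.

Raising 2′-fucosyllactose can lower final biomass, and at 2% the loss can approach half, which would nearly double your percentages. This is documented for only one strain and sugar source, and neither acid nor anything else has been established as the cause. Find your own maximum by testing 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% at fixed inoculum and medium strength. Use biological triplicates, add no-sugar and lactose controls, and record about 72 hours of growth. The region around 0.6–0.8% is a reasonable first guess. Confirm the highest blank-corrected final OD in an independent run, and define that value, at its stated concentration, as 100%.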